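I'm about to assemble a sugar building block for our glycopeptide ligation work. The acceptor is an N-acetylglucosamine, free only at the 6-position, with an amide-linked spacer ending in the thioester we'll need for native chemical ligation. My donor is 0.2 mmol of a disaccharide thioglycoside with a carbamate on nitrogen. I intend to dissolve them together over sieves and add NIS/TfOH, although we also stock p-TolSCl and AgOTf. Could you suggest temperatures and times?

Change the order of addition before you think about temperature. With these partners already mixed, you should expect little product from either of your promoters. Activate the donor by itself with p-TolSCl/AgOTf, and you can expect about 70%. Use that promoter, as NIS/TfOH isn't established for this order.

Stir your donor in 2 mL of dry dichloromethane with 100 mg of freshly activated 4 Å sieves for 30 minutes at room temperature, then cool to −78 °C. Add 0.6 mmol of AgOTf in 0.5 mL of 1:1 ether/dichloromethane, keeping it off the wall. Five minutes later, inject 0.2 mmol of p-TolSCl by microsyringe. The yellow color should fade in seconds.

Hold the acceptor back until TLC shows no donor, which usually takes under ten minutes. Then run 0.18 mmol of acceptor in 0.5 mL of dichloromethane slowly down the wall, and warm to −20 °C over an hour. Once the acceptor has gone, quench with 100 µL of diisopropylethylamine, filter through Celite, and purify your building block.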